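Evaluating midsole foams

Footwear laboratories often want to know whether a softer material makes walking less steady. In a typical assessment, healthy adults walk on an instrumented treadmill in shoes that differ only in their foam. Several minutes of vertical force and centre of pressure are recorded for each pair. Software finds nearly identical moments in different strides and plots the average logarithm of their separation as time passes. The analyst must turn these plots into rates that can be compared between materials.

Let the height of each plot determine where its slope is measured. Continue the curve y(t) to its plateau and find the total gain, R = max(y) − y(0). Locate the earliest times at which it reaches y(0) + 0.1R and y(0) + 0.9R, and regress y on time, in strides, between them.

Using one step or stride throughout seems tidier, but it samples different phases. Vertical force completes its fast climb in about half to three quarters of a stride, whereas mediolateral centre of pressure needs one and a half to two. Anteroposterior centre of pressure needs more again, although it shares vertical force's period. An apparent effect of foam in only one direction could therefore owe something to the window.

These durations are approximate and thinly documented, so draw each fitted line over its curve. Reject the rule if a slow tail accounts for most of the gain. Because better reliability is unproven, confirm that the foam ranking survives small changes in cutoffs and curve length. Test speed as a covariate if it varied, and add conventional fits when citing published values.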